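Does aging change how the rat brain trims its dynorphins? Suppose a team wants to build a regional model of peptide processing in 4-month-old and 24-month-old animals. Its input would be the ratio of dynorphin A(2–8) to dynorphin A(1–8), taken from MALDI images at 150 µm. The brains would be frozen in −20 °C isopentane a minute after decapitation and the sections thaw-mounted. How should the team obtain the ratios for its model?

Each intensity in an ion image is the outcome of two things: what the living tissue held, and what collection and measurement made of it. Write the parent signal as P = a × p and the fragment signal as F = b × f, where p and f are the amounts in life and a and b summarize everything afterward. The measured ratio is then

R = F/P = (b/a) × (f/p).

The model needs f/p, but b/a depends heavily on preparation. Compared with rat brain heated to 95 °C before freezing, the proposed handling gives many intact peptides about a half to a sixth of the signal, and fragments roughly two to ten times as much. These shifts multiply. Even at the mild end, halving P and doubling F makes R four times larger, with no difference between the living animals.

Dividing the aged ratio by the young one cancels b/a only if that factor is the same at both ages, which the frozen images cannot establish. Nor can division recover a parent that has dropped below detection. The team should instead use the preparation that gives stronger parents and weaker fragments, for example as follows.

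1. Place each fresh brain in a conductive stabilizer and evacuate the holder. Begin heating to 95 °C with minimal compression one minute after decapitation.
2. Freeze it for storage at −80 °C.
3. Mount 12 µm sections with both ages on each slide, and rinse in 45 mL of chloroform for 35 seconds.
4. Deposit 25 mg/mL 2,5-dihydroxybenzoic acid in 50% acetonitrile with 0.2% trifluoroacetic acid.
5. Image at 150 µm, omit any voids, and divide mean F by mean P for each region in each rat.

The two peptides need not ionize equally, so R remains a relative index. Fit the aging model to that index, using only brains heated before freezing.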